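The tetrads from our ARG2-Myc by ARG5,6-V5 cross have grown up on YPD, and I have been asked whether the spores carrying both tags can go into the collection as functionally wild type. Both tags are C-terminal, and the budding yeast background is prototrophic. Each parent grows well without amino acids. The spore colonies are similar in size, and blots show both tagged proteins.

My working label has to be "presumed arginine auxotroph". These two proteins can each carry a tag harmlessly and still fail together, and YPD would feed the affected spores. I'm tempted to argue that processing leaves V5 on the reductase, away from the kinase that binds Arg2, but the defect occurs despite that. The evidence covers only plate growth in one background, so my epitopes need their own test.

The cross gives me all four genotypes. I'll wash several spore clones of each, set them to OD 0.5, and spot a tenfold series on YPD, minimal agar, and minimal agar with 1 mM arginine. The telling result would be an arginine requirement that segregates with both tags. Any apparent success must continue after redilution in liquid minimal medium, with log2(final OD / starting OD) exceeding the one or two doublings that reserves might allow.

If the doubles fail, I'll recommend the parents or retag and retest. Either verdict applies only to this genotype, since losing SAM5 can shift the failure to the Arg7 and Arg5,6 pair.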